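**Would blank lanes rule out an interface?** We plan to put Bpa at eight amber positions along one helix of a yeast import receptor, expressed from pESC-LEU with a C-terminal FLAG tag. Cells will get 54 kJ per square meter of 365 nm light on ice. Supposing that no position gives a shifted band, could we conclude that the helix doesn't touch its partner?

**Best answer:** Most people would question the light, but your dose is one that works for Bpa in yeast.

I would question the assumption that the standard carrier is inert. Engineered stocks can impair the very process being measured, and the test subject takes the blame. In worms, two copies of a transgene used to stimulate egg-laying neurons sometimes disturb their development, for unknown reasons, which could pass for a signaling defect.

Your carrier is pESC-LEU, and poor Bpa incorporation could pass for a missing contact. So no, you couldn't conclude that.

A leucine tRNA gene begins 463 nucleotides before this vector's LEU2 start codon, and reportedly cuts incorporation greatly. The evidence is qualitative and the mechanism uncertain. Before making the mutants, delete the HpaI–SfoI segment within that gene, religate and sequence the junction. Inspect any other LEU2 backbone for it too. Then include a known contact position, and interpret blanks only once it gives a band requiring both Bpa and light. Even then, each blank speaks only for about 3 angstroms around that residue.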